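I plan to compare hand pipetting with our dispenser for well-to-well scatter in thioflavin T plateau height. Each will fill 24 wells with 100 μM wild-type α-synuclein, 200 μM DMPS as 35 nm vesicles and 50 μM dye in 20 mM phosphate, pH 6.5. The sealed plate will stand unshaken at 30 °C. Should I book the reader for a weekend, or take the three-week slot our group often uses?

Best answer: Whenever you treat a plateau as an endpoint, ask whether everything on the plate keeps the same pace. A cutoff that suits quick samples shortchanges slower ones. With this assay, the E46K and G51D variants can look dormant or finished for 200–300 hours and later become some fifty times brighter than wild type. That is why variant comparisons need 400–600 hours.

For that to hurt you, there has to be a slow variant present, and all 48 of your wells contain wild type. Under your conditions its fluorescence levels off within a day, so both sets will have reached the plateau you want to measure. Book the weekend, use your normal gain, and compare the coefficients of variation of the two sets.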